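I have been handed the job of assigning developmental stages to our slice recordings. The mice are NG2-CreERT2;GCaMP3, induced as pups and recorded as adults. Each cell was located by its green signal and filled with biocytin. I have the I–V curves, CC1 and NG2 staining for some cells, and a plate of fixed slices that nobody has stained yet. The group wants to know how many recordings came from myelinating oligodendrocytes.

A quick tally would put every linear, CC1+/NG2− cell in the myelinating column and overstate maturity. Cells acquire that profile before they make sheaths. More importantly, GCaMP3 dims as they mature, so whoever sat at the rig probably could not see most myelinating cells. Using adults does not get us around that.

My starting label for these cells will therefore be "differentiating (putatively premyelinating)," with a note that they were chosen by live fluorescence. NG2+/CC1− cells with rectification and sodium currents go down as precursors.

To promote any cell, I need to trace its filled processes into sheaths positive for myelin basic protein (MBP). I will give the spare slices four nights in primary antibody with 1% Triton, then image at 0.3 µm steps, since projections could make nearby myelin look like part of my cell. I will trust a negative only where myelin at that depth has stained.

The dimming is not well quantified, so I should also amplify fixed sections with anti-GFP. Myelinating cells that appear only then would suggest our patching missed them.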